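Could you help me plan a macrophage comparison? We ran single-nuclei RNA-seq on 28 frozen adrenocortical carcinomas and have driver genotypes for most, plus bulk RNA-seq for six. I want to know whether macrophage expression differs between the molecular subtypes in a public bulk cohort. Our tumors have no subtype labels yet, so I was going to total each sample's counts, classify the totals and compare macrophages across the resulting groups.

Get the labels from the cancer nuclei alone, then return to the macrophages. Totaling everything does not reliably rebuild bulk tissue, because cell types differ in nuclear recovery and RNA content. Macrophage-rich samples could land beside immune-rich references regardless of their true subtype, making your comparison partly circular.

Identify neoplastic nuclei by markers and inferred copy number, taking care to exclude normal adrenal cortex. Sum their raw counts per tumor. Quantile-normalize to the cohort's log-scale distribution and remove platform offsets while accounting for genotype. Center the cohort's clustering genes as it did, project into its fixed embedding and take labels from nearby samples.

Run your whole-sample totals alongside. Where the labels conflict, prefer the neoplastic one and see which normal cells were plentiful. Resample tumors with few cancer nuclei and omit unstable calls. Then compare macrophage profiles between subtypes, treating each tumor as one replicate.

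Experience with this approach is mixed across labs, and it may fail for subtypes defined mainly by stroma or immunity. Test both constructions against your six bulk profiles before fixing the groups.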